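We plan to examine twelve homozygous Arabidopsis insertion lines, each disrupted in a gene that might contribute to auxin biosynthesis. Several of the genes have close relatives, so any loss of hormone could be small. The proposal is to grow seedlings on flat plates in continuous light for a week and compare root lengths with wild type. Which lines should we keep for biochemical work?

A root measurement reflects both the genotype and the conditions of growth, so start from how a known mild deficiency appears. On horizontal plates in light alone, *wei8-1* (*taa1*) has roughly normal root length. Your proposed assay could therefore discard a real biosynthesis mutant.

Moved from darkness to light, the same mutant has shorter roots than wild type. Give it that shift on vertical plates with firmer agar, and its gravitropism is strongly impaired and its root meristems degenerate, while wild type stays healthy. Auxin shortage contributes to both defects. These conditions give you the clearest contrast, and they are a cheap, reasonable bet for other weak mutants.

1. Prepare 4.33 g/L Murashige and Skoog salts, 10 g/L sucrose and 10 g/L agar at pH 6.0. Do not substitute the 6 g/L agar used for flat plates.
2. Stratify seeds for three days at 4 °C. Sow 20–30 per row on the surface, with wild type and *wei8-1* beside the insertion lines.
3. Induce germination with two hours of light at room temperature.
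4. Stand the plates vertically for three days in darkness at 22 °C, then keep them vertical for four days in continuous light.
5. Divide the downward distance from root base to tip by root length. This vertical growth index is one for straight downward growth and falls as the root strays.
6. Image tips stained with propidium iodide and count the fraction of meristems that have degenerated.

The controls determine what you can infer. Unless *wei8-1* clearly differs from wild type, a negative is uninformative, and you should verify the seed stock. Even with good controls, a normal root leaves room for a deficit milder than that of *wei8-1*. An abnormal root can also come from faulty auxin transport or signaling.

Run all twelve lines this way, and send those with defects on to auxin measurements or a rescue test.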